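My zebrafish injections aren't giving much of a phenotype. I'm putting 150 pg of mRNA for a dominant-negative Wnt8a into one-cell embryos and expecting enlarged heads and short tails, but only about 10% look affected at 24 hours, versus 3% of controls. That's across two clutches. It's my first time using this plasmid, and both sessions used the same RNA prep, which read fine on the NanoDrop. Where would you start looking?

I'd start with the RNA, since both sessions shared one prep and a NanoDrop can't tell you whether it's intact or capped. Heat about 300 ng in formamide loading buffer and run it on a gel. A smear or short product means remaking it.

Because the plasmid is new to you, also sequence it and check your enzyme and polymerase against the map. An antisense or uncapped transcript can look perfect on a gel. For pCS2+, the usual combination is NotI and SP6, which retains the SV40 polyadenylation signal. Use a kit that includes cap analog, clean up the RNA to remove free nucleotides that inflate the reading, and freeze single-use aliquots at −80°C.

Dose is next, as dominant negatives often need a large excess. Try 150, 300 and 600 pg in one clutch, with about 50 pg of a proven GFP mRNA as a tracer and a GFP-only control matching the highest total dose. Calibrate your drop in oil, where a diameter of 124 µm is about 1 nl.

Weak or patchy fluorescence points to delivery or RNase in the mix, while a phenotype that rises with dose means you were simply too low. If evenly green embryos stay normal with fresh RNA, suspect the construct. A truncation point copied from another species' Wnt may give a weak inhibitor, so check that yours ends exactly where a version validated in zebrafish does. Either way, I'd then switch to dkk1b mRNA, starting around 25 to 50 pg, provided general Wnt/β-catenin inhibition suits your question.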